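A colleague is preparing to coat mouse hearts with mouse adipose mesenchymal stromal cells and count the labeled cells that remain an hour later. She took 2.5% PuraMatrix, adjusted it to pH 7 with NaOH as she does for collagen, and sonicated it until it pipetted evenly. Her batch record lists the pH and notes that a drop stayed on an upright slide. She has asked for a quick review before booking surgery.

She should remake the batch without NaOH. Base packs this peptide into clumps, which are the suspected reason that more cells die in it. Breaking them up rescues viability, but she should expect almost none of that material to remain on the heart after an hour, whatever it does on a slide. A cohesive coat probably has to finish assembling on the tissue.

For a 50 µL batch at 0.8%, she can sonicate untreated stock and mix 16 µL with 9 µL of 28% sucrose. With the heart exposed, she should gently blend in 25 µL of cells in Hanks' balanced salt solution, whose salts start gelation, and apply it dropwise. The resulting pH of 4–5 should be left alone.

Rat marrow and human amnion stromal cells tolerate that acidity for an hour, but mouse adipose cells need their own check. She should stain for dead cells at 10 and 60 minutes in saline and in 0.8%, 0.9% and 1.0% gel, then confirm one-hour retention in mice with the chest closed.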